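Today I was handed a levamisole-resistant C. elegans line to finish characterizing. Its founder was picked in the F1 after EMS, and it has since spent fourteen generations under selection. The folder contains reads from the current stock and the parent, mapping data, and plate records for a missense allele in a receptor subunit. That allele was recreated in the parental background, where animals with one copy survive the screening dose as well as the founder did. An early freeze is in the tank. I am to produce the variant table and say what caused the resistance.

An F1 founder and fourteen generations of selection make me ask whether the current stock still contains the whole explanation. Such a founder can be heterozygous for two recessive loss-of-function mutations that act together. Selection can fix the one that suffices when homozygous, while a partner in an essential gene drops out. That would call for sequencing the earliest freeze and keeping heterozygous calls, even with a true-breeding line rescued by one gene.

But that problem arises when one copy of the leading allele cannot account for the founder. Here, one recreated copy in a clean background gives the founder's phenotype at the original dose. The allele is dominant and sufficient, so I have no partner to look for. The reads I already have will do.

1. I will check read quality and coverage, align both samples to the same reference, and call variants.

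2. I will subtract everything found in the parent and remove poorly supported calls.

3. I will keep homozygous variants in the mapped interval and annotate missense, nonsense, splice and frameshift changes.

4. I will inspect the reads at the receptor site directly to confirm its zygosity and check that the change matches the recreated allele. Sanger sequencing will confirm the call.

5. I will tabulate the existing plate records by genotype and dose, since they carry the causal claim. Other variants in the interval will be listed as linked changes that are not needed for resistance.

6. I will report one dominant resistance allele. I will leave its molecular mechanism open, because dominance alone does not distinguish gain of function, interference with the normal subunit and haploinsufficiency.

7. I will freeze the verified line and the recreated strain, with their genotypes recorded.

The early freeze can stay in the tank, and I can start the alignments this afternoon.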